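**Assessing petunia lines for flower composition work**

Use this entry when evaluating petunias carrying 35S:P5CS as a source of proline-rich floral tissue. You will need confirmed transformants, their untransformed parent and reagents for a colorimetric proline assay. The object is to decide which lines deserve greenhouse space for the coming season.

A floral proline reading reflects developmental stage and growing conditions as well as the construct. In proline-deficient Arabidopsis with 35S:P5CS2, young plants can be rich in proline, yet their inflorescences are low. Mild salt restores these to around the unstressed wild-type level without repairing the pollen. Neither the benefit in petunia nor the cost to growth is established.

1. **Grow each line beside its parent with normal watering, and assay inflorescences.** Young leaves can give a misleading forecast.

2. **Keep using plain water wherever the transgene clearly raises floral proline.** Those lines already do the job.

3. **Otherwise, try salt on a few plants.** The Arabidopsis regime is 100 mM NaCl twice weekly from the onset of flowering to the end of the experiment. Immediate disposal might waste a usable line.

4. **Treat parent plants at the same time.** Salt can raise proline without any transgene.

5. **Repeat the floral assay on both.** Allocate greenhouse space once you have this comparison.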